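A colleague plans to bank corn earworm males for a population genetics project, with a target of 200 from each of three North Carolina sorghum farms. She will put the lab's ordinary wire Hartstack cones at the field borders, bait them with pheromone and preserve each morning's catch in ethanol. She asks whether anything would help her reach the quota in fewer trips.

She should tie white or yellow cheesecloth around both the cone and its collector. Although the moths are nocturnal, shade influences where they end up, and exposed wire catches fewer than white fabric at such borders. Yields can be roughly 1.4, 1.8 or five times as high, but the source of that variation is unclear, so planning a fifth as many trips would be unwise.

I recommend six nights of rotating covered and uncovered traps through the same positions. She should switch if a fabric repeatedly takes the larger nightly share, and otherwise proceed as planned.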